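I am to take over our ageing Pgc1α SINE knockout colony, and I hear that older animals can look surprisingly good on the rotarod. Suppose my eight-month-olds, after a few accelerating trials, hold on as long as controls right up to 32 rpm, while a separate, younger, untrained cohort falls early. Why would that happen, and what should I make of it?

The pattern is real in this line. Practised knockouts equal practised controls at each fixed speed, yet an unfamiliar reversing rod exposes their impairment. Its cause remains open. Learned skill might cover the deficit, but cohorts differing in age, site or handling could give me the same contrast, so I won't write that practice did it.

I can act without settling that. I'll report the null together with the animals' training record, and before judging coordination I'll run two trials of at most 5 minutes at 10 rpm, with the direction flipping about every 15 seconds.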